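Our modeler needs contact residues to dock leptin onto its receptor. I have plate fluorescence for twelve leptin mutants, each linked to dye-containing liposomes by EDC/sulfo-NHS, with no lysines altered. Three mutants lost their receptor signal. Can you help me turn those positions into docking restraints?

Your proposed contacts all rest on missing signals from randomly coupled protein. Even with lysines untouched, mutations can erase that signal while sparing receptor binding, probably through poorer coupling or a buried binding face. Nobody knows how common this is, so verify before docking. Give the wild type and mutants one shared terminal Avi-tag away from the likely interface, biotinylate enzymatically, remove leftover biotin, and retest at equal loading on a common neutravidin liposome stock. Alternatively, measure the unconjugated proteins by SPR. Build restraints only from losses that persist in properly folded mutants.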